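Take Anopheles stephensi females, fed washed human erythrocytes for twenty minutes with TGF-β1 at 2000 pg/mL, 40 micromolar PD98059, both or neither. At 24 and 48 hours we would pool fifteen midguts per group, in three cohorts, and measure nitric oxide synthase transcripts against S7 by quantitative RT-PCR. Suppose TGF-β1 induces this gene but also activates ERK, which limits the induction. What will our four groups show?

I picture a midgut cell as the meal arrives. It is stretched and meets erythrocytes, with TGF-β1 and inhibitor reaching its surface together. Washing has removed most plasma TGF-β1, so the control is a reasonable baseline. Within minutes the added cytokine starts signalling, while the membrane-permeable PD98059 enters and restrains MEK, the kinase upstream of ERK. Over the following hours, nitric oxide synthase transcription can rise with less of its usual brake.

I wonder whether 40 micromolar would also block JNK or p38 signalling. To change my reading, it would have to inhibit those pathways substantially. But PD98059 acts allosterically on MEK, which is well conserved in insects, and generally spares the corresponding stress-pathway kinases at this concentration. The dose is also the concentration in the meal, and free drug inside the cell is probably lower. I don't expect this to drive the result.

Next I ask whether the cell still reflects the treatment when it is dissected. At 24 hours it is busy digesting, which itself induces the gene, but all four groups share that background. By 48 hours much of the meal has gone, along with cytokine and drug. Transcriptional responses can outlast the initial kinase signal, so this need not erase the effect, although the gaps may narrow. I would compare each group with its own time-matched control.

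I expect the most nitric oxide synthase transcript, relative to S7, with TGF-β1 plus PD98059. TGF-β1 alone should give a smaller rise, possibly a slight one because it also engages the ERK brake. PD98059 alone should sit near the untreated meal, or somewhat above it if feeding activates some ERK, and the group given neither sets the baseline. The pattern will probably be clearest at 24 hours, with the combination exceeding either single treatment.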